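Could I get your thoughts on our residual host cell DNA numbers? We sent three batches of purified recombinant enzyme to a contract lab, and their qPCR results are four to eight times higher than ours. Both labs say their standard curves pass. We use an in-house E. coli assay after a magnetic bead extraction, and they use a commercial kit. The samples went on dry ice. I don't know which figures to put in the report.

My best bet is that your assay is reading low because DNA is being lost during bead extraction, but I wouldn't report either set as final until you have spike recoveries. A passing standard curve only shows that clean DNA amplifies properly. Concentrated protein can interfere with bead binding, and small fragments are easily lost.

The next likeliest cause is a difference in what the assays count. Residual DNA is often heavily fragmented, especially after nuclease treatment, so a longer amplicon reads lower. The standards may also disagree, since one quantified by absorbance can be overstated by RNA, which inflates results. Inhibition in your eluates is another possibility. Dry ice shipping is unlikely to explain higher numbers.

First, ask the lab for its extraction method, amplicon length, spike recovery and negative controls, and check that you use the same units, dilution factors and recovery correction. Then extract one batch in triplicate, unspiked and spiked with E. coli DNA at a few times the native level. Also spike some finished eluate, and run eluates neat and diluted fivefold. Recovery of 50 to 150 percent is a usual acceptance range.

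If only the spike added before extraction is low, dilute the protein, digest thoroughly with proteinase K, and add carrier. If the eluate spike is also low, or dilution raises the corrected result, you have inhibition, so wash and dry the beads more carefully. If both are fine, swap standards and extracts with the lab. Disagreeing standards point to calibration, while a gap confined to sample extracts points to amplicon length or target. Include a sheared spike if you can, because intact DNA can recover well while fragments are lost.

If the report can't wait, give both sets with their methods, state that the discrepancy is under investigation, and judge against your specification using the higher figures, provided their controls passed. Don't average them.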